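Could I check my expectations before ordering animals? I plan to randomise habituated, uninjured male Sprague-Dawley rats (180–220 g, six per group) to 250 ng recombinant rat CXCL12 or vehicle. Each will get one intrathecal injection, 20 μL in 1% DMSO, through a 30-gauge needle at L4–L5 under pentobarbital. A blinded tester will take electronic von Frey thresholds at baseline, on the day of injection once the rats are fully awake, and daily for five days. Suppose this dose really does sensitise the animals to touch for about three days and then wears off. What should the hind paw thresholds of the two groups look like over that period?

An electronic von Frey probe records the force at which a rat lifts its paw, so the reading depends on alertness and motor function as well as sensitivity. Residual pentobarbital could therefore shift thresholds even after the rats look awake. That could blur the injection-day reading, but both groups get the same anaesthetic, and its effects should be largely gone by the next morning.

The injection could also sensitise the animals through needle trauma or the vehicle. To hide your effect, it would have to push controls close to their lowest measurable threshold for days. One 30-gauge puncture and 0.2 μL of DMSO are very unlikely to do that, although any rat with a limp or paw weakness should be excluded under a preset rule. Endotoxin is the one plausible contaminant that your vehicle would not match, but a typical specification of under 1 EU/μg gives roughly 25 pg or less per rat, too little to be a likely cause of days of hypersensitivity. If CXCL12 did nothing, the two curves should overlap, perhaps with a small shared wobble on injection day.

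Given the effect you describe, the groups should start level, and CXCL12 thresholds should fall in both hind paws, since the dose spreads through the lumbar fluid. The drop should appear on injection day or by day 1, stay clear until about day 3, and return towards baseline on days 4 and 5. Vehicle thresholds should stay near baseline throughout. Your design should show that pattern as it stands.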